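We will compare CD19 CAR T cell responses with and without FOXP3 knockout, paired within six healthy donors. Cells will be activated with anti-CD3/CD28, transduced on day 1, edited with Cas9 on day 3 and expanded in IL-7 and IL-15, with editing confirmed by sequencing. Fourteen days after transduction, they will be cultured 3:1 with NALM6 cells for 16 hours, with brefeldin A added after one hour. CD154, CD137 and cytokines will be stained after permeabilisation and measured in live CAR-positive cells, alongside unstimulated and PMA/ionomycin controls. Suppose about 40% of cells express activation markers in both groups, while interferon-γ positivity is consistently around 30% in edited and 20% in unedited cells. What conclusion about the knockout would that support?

I first ask whether NALM6 could be activating these cells through their own T cell receptors. Alloreactive cells usually make up a few percent of an unprimed population, and these cultures were expanded without NALM6. That is far short of 40% activation, and each pair shares a donor repertoire, so the background should largely cancel. To create a ten-point interferon-γ gap, it would have to be both unusually large and selective for edited cells. CAR-negative cells in the same wells offer a convenient check.

Next I consider the measurement. Brefeldin A keeps newly made CD154 and CD137 inside the cell, but staining after permeabilisation recovers them. Antigen contact can lower surface CAR and push responders out of the gate, although similar activation frequencies give me little reason to suspect unequal losses.

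What else separates the groups? Edited cells have undergone Cas9 delivery and DNA cutting, which donor pairing does not cancel. The acute stress should have faded after roughly twelve days of growth, but a lasting change in subset composition could matter. If CD8 cells were 40 points more often positive than CD4 cells, their share would need to rise by 25 points to explain the gap. That would be a large and easily seen shift. I would compare within CD4 and CD8 gates and make sure the controls receive the same delivery, ideally with a guide against a neutral locus.

I would conclude that FOXP3 editing raises the fraction of CAR T cells making interferon-γ on target contact by about ten points, or 1.5-fold, without detectably changing the fraction activated. That fits FOXP3 restraining effector cytokine production, provided unstimulated backgrounds are low and similar. If the controls were never mock-treated, attribution to FOXP3 itself is likely but provisional. The result would not establish better killing, persistence or tumour control.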